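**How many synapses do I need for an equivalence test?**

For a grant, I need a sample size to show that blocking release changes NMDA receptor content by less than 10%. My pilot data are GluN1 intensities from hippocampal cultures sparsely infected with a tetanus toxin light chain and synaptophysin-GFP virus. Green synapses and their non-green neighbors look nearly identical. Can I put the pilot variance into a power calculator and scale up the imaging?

**Best answer:** Budget for reporter-only sister cultures, and calculate the number of coverslips from that comparison.

Your present design could pass an equivalence test falsely. Very little toxin is needed to cut VAMP2, so some neighbors may be silenced with no GFP to give them away, whatever your cutoff. With a silent fraction f among controls, the measured effect is about (1 − f) times the real one. If f were one half, a real 16% change would look like roughly 8%, inside your margin. Extra imaging would only make you more confident in that biased value.

Run a new pilot as follows.

1. On a single day, infect sister coverslips with the toxin virus or its reporter-only counterpart, matching their sparse labeling.
2. In each arm, measure GluN1 only at unmistakable contacts from green terminals. Skip target cells with green somata or dendrites, which might express toxin themselves.
3. Verify the block through depolarization-evoked FM loading. Include a time before synapses form if the proposal concerns development.
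4. Label extra coverslips for bassoon and intact VAMP2, and pick terminals with VAMP2 switched off. Record the proportions lacking VAMP2 among non-green terminals in toxin cultures (q), green ones in those cultures (s), and terminals never exposed to toxin (b). Calculate f ≈ (q − b)/(s − b). There is no dependable value to borrow, because the existing evidence is qualitative and from a single system.
5. Estimate variance with coverslip as the treated unit and preparation as a block, then use it in your equivalence calculation.

Include a comparison of network activity, since differences between cultures cannot alone establish a synapse-specific effect. If f proves small, your neighbor design remains defensible. GluN1 may truly be unaffected, but your current pilot cannot establish that.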